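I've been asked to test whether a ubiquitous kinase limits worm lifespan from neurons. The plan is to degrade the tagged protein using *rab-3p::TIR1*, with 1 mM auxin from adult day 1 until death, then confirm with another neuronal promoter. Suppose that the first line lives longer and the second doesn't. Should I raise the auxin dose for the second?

That would assume that the first promoter marks only neurons at every age. Labels can cover unsuspected populations, whose behavior gets assigned to the expected one. CD115 does this in the mouse abdomen, where apparent dendritic cells carrying it get counted as macrophages. My successful line might be degrading the kinase elsewhere, and I'd be dismissing the accurate result.

I know that *rab-3* transgenes can express in the intestine from about adult day 5, and that a *rab-3p::sid-1* strain can respond to intestinal RNAi. For TIR1 this remains a suspicion. Before changing doses, I'll measure the kinase in neurons and gut in both lines on days 1, 5 and 10, and test lifespan with intestinal TIR1. Until then, the extension belongs to neurons, intestine or both.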